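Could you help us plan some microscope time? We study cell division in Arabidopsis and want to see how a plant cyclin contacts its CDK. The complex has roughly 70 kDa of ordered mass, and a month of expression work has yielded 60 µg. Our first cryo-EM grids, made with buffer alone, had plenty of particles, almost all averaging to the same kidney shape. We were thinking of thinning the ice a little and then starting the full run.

Postpone the run, since that repeated shape suggests the particles mostly face one way. Thinner ice is unlikely to turn them, tilting compensates incompletely, and detergent could exhaust your supply.

Order the 21-residue cryo-EM additive peptide that resembles the amino terminus of cyclin B1, with five lysines and a charge near +4. Support for it is narrow, so treat its use on a plant complex as a test.

Prepare 0.4 mg/mL protein in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Split it on ice and give one portion 200 µM peptide. Freeze 4 µL per plasma-cleaned R1.2/1.3 gold grid, blotting for 1–2 seconds at 5 °C and 100% humidity.

Reconstruct each condition from at least 500 movies, then compare angular plots and directional resolution. Start the long run when views are widely distributed and the density has no streaks. Otherwise, consider removing flexible domains before resorting to detergent or tilt. When modelling, remember that unassigned density in the substrate groove might be the additive.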